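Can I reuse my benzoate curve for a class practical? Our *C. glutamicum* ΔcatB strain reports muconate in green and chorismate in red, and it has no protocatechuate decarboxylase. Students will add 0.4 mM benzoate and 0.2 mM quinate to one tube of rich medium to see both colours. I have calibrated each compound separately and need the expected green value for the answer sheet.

Predict more green than benzoate alone gives, and measure the mixture before printing a number. Quinate neither becomes muconate nor lights that sensor by itself, but it strengthens the benzoate response at doses as low as 0.1 mM. Deleting qsuB, which sends quinate carbon toward protocatechuate, abolishes this.

Separate curves cannot reveal the boost, and no fixed multiplier transfers between setups. Grow biological replicates of four tubes: unfed, benzoate, quinate and both. Using mean green fluorescence per cell, divide (both − quinate) by (benzoate − unfed). Independence gives 1, and enhancement gives more.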